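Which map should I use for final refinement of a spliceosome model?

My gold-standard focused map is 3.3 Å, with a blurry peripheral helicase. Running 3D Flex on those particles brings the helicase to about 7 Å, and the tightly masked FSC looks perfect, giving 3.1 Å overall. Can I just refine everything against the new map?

Trusting the tightly masked curve is usual, but it can hide solvent noise correlated by the deformation model both halves share. Plot unmasked FSCs from both reconstructions' unfiltered half-maps to Nyquist. A high-frequency plateau, bump or rise unique to 3D Flex suggests overfitting. In that case, use that map only for restrained fitting of the helicase, filtered to 7–8 Å, provided this is clearly coarser than the onset. Refine the full model against the focused map with reference restraints. If the tail stays near zero, your plan is reasonable to the local resolution.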